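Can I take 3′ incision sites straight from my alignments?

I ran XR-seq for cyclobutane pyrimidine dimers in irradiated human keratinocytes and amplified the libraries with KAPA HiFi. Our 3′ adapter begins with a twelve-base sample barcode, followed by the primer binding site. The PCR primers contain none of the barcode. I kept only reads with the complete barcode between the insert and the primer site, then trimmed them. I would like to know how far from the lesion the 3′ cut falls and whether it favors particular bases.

Best answer: Yes, you can use the aligned ends as they are.

Read ends become misleading when a fragment that missed 3′ ligation is amplified anyway. KAPA HiFi can extend a primer annealed to insert bases resembling the adapter's start. Trimming then removes those bases, which moves the apparent cut toward the lesion and leaves an adapter-like motif in the downstream genomic flank. In affected libraries, reads followed by the adapter's first three bases must be discarded.

Your reads, however, all carried twelve barcode bases that no primer supplies. A fragment acquires that barcode through ligation, so your read selection has already excluded unligated molecules. Discarding reads by their flank would only cost you real cuts. Go ahead with the ordinary analysis.

1. Confirm that trimming removed the whole barcode, then align with mismatches allowed. Cytosines in dimers can deaminate, and requiring perfect matches would lose those informative reads.

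2. Choose a length range. Multiply the read count at each length by its peak positional dipyrimidine frequency, and place the boundaries where that score falls sharply. Expect about 22–30 nucleotides for human cells.

3. Place each incision immediately after the read's 3′ terminal base. That base has the highest aligned coordinate for a plus-strand read and the lowest for a minus-strand read.

4. Select reads whose only mismatch is cytosine to thymine, which marks the lesion. Plot its distance from the 3′ end for each read length. Most should lie 4–10 nucleotides away.

5. Retrieve reference bases on both sides of each cut, taking the reverse complement for minus-strand reads.

6. Compare their frequencies with those at background sites a similar distance from dipyrimidines, so that the composition of damaged regions is not mistaken for a cutting preference.

Check that replicates agree, and do not be surprised if any base preference is weak.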